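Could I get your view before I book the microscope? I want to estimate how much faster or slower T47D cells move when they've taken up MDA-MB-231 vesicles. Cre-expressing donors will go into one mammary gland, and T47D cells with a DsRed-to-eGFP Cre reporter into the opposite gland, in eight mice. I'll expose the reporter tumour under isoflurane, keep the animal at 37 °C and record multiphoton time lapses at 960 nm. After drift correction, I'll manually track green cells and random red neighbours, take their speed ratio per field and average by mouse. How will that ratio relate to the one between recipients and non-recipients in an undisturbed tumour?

Anaesthesia and surgical exposure can change motility over a few hours, even at 37 °C. However, neighbouring green and red cells share the same perfusion, temperature and drug exposure. A 30% slowing of both cancels in the ratio, and there is little reason to expect a strongly selective effect.

Tracking error does not cancel. T47D cells are slow, roughly a few micrometres per hour, against a positional error of perhaps one micrometre. Ten-minute steps could therefore be mostly jitter, pulling the ratio towards one, whereas displacement over three or four hours should generally exceed that error.

Some red cells will also be recipients that have not yet turned green. Colour develops in roughly a day, compared with weeks of tumour growth, and functional transfer between glands should be rare. Even if 5% of red cells were recipients moving twice as fast, a true ratio of 2 would read about 1.9.

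The measured ratio should therefore approximate the undisturbed ratio among neighbouring cells, perhaps slightly compressed towards one, provided movement is measured over hours. Here, recipients means cells that received functional Cre, together with their descendants. Green cells will probably be scarce, so the booking should allow time to find them.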